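To test whether a nitric oxide reductase in liposomes is electrogenic, you collapse the gradient with an ionophore and divide the uncoupled rate by the coupled rate. This respiratory control ratio (RCR) assumes that the ionophore changes only the gradient. Yet on limited evidence from one quinol-dependent NO reductase (qNOR), valinomycin lowers activity by a quarter to a third in detergent, where no gradient exists. The protonophore CCCP leaves that activity unchanged.

Valinomycin may act on the enzyme itself, or the loss may come from its solvent or be peculiar to detergent micelles. Inhibition in liposomes would lower the RCR, but it isn't established there: valinomycin still stimulates the reconstituted enzyme, and gives an RCR similar to that with CCCP. Whether it affects other NO reductases, or hides a small RCR, remains open.

Whatever your enzyme, first assay it in detergent with and without each ionophore at its working dose, including a solvent control. Choose an ionophore that leaves the rate unchanged. CCCP alone at 10 µM is workable for this qNOR. If you need one that inhibits in detergent, compare the two in liposomes. Don't correct the RCR by the loss in detergent, since that could inflate it.

The NO concentration also matters. This qNOR is fastest at 5–10 µM NO and is inhibited above about 20 µM, less strongly with more reductant or mediator. In liposomes the inhibition is clear only after uncoupling, so early slopes at high NO understate the RCR. Cytochrome c-dependent NO reductase (cNOR) is also inhibited by NO, but not only when uncoupled. Record separate coupled and uncoupled traces until the NO is exhausted, find where your rate peaks, and compare slopes at that same concentration. About 5 µM works for this qNOR.

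To exclude a gradient made by the electron donor, repeat with a second donor system. Also confirm that liposomes of non-electrogenic cNOR show no stimulation with a shared donor, such as phenazine methosulfate with ascorbate, at a similar turnover rate. Leaky liposomes pull the RCR towards 1. A workable check is to co-reconstitute an aa3-type oxidase and measure its RCR with oxygen. When comparing preparations, divide the RCR for NO by that for oxygen.

An RCR near 1 counts against electrogenicity only with a non-inhibitory ionophore, at low NO, in liposomes shown to hold a gradient. If it is reproducibly above 1 and passes the controls, take it as support for electrogenicity, but not for proton pumping or any particular proton pathway.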